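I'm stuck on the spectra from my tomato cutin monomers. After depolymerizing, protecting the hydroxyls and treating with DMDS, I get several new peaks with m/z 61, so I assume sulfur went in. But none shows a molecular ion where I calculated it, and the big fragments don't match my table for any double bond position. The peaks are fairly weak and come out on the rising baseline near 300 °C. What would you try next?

I'd dry an aliquot, silylate it with BSTFA and pyridine (70 °C, 30 minutes), and rerun it. If your protection was TMS, it probably came off in the iodine and aqueous workup. Sharper, shifted peaks would confirm free hydroxyls, so next time silylate last.

If that doesn't resolve it, check these in order:

- Your table may assume unsubstituted esters. The methyl 18-hydroxyoleate adduct should give m/z 217 paired with 261 as the TMS ether, 189 unprotected, or 231 and 171 as the acetate. Molecular ions can be vanishingly weak, so trust complementary pairs.
- Column bleed may dominate the spectra. If the big ions are 207, 281 and 355, subtract the neighboring background, concentrate the sample and inject splitless. Extend the final hold in case adducts elute later.
- The peaks may be side products, since m/z 61 doesn't prove addition across a double bond. Run a reagent blank and methyl oleate, which should give 173, 217 and 390. If you acetylated, any allylic acetates can slowly exchange acetate for methylthio and keep a double bond, so also look 12 mass units below the starting ester.

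Tomato cutin is mostly saturated dihydroxyhexadecanoate, so real adducts should be small. Compare runs before and after DMDS to see which monomers actually disappear. If they are too scarce, enrich them by silica TLC and repeat.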